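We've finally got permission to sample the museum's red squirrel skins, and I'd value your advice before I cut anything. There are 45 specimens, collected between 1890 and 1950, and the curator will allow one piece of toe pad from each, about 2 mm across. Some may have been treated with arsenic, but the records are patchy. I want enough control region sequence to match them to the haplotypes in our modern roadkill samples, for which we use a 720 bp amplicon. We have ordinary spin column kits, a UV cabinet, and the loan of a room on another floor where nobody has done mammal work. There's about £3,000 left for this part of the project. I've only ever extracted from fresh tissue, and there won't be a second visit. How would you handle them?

I'd use short overlapping amplicons, because the DNA will mostly be under 200 bp and your 720 bp PCR will almost certainly fail. Practise on five expendable old samples first, if available, and pilot a few museum pads before committing the rest.

1. Design three or four amplicons of 100 to 150 bp covering the sites that distinguish your haplotypes. Test them in your usual lab.
2. Reserve the borrowed room for extraction and PCR setup, with fresh reagents and bleached equipment. Never enter after handling modern samples or PCR products.
3. Use a new blade and gloves per skin, treating all as arsenical, including the waste. Keep half of each pad in reserve.
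4. Rinse in ethanol, then water, mince, and digest overnight at 56°C in 180 µl ATL with 20 µl proteinase K and 20 µl of 1 M DTT. Add more enzyme if pieces remain.
5. Purify on MinElute columns, which retain short fragments better, eluting twice in 25 µl. Include a blank per eight samples.
6. Run 40 to 45 cycles with BSA and a hot-start Taq, diluting extracts if inhibited. Confirm haplotypes with independent PCRs, since damage mimics C to T changes.

Duplicate Sanger reads could consume most of your budget, so price tagged, pooled amplicon sequencing too. If the pilot fails, get a quote for mitochondrial capture from an ancient DNA lab.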